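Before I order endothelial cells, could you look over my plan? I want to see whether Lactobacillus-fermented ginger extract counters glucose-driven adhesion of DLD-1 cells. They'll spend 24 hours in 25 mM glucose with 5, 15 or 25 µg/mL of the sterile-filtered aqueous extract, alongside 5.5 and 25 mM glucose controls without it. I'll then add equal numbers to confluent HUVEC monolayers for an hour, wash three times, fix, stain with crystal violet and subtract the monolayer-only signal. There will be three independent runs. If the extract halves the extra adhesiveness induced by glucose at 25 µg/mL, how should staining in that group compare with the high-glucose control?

Staining should be lower than in the high-glucose control, landing about halfway between that and the 5.5 mM control. Only the glucose-induced increment is halved. For illustration, if the corrected signals were 1.0 in normal glucose and 2.0 in high glucose, you'd expect about 1.5 with 25 µg/mL extract, a 25% drop.

The thing I'd pause over is that crystal violet stains the HUVECs too. Could their signal distort the comparison? Every group goes onto equivalent confluent monolayers and gets the same washes, so that contribution is shared, and your monolayer-only subtraction removes it. It adds some scatter but doesn't move the expected midpoint. I also wondered whether the extract might slow DLD-1 growth and simply leave fewer cells to stain, but you add equal numbers after treatment, and an hour is too short for proliferation to matter.

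The corrected staining should therefore track the number of tumour cells that stay attached. The plan suits your question, so go ahead and order the endothelial cells.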